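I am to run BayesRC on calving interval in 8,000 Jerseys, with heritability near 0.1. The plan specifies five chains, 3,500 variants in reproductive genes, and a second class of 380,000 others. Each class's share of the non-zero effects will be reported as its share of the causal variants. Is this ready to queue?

That last step treats where an effect is fitted as where it originates. When effects are weak and predictors correlated, a model can barely tell a cause from its proxies, and most proxies belong to the bigger group.

My 380,000 others include many SNPs linked to the reproductive variants, and low heritability makes locating effects harder. I would probably undersell the gene list, with all five chains agreeing.

Even a class containing every causal variant can lose hundreds or thousands of small effects to the remainder, so a big outside count might be leaked, real or mixed. Before reporting shares, I'll simulate phenotypes on these 8,000 genotypes at heritability 0.1, using the same classes. I'll begin with all causes inside, shift growing fractions out, and refit replicates. Then I'll report every scenario that reproduces our counts by class and component.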